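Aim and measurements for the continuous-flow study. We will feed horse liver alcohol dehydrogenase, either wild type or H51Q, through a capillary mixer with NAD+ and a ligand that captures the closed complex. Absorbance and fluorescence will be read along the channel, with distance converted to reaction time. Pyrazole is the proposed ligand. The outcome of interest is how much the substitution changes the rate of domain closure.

The primary analysis will compare two traps. In H51Q, a ligand-specific step makes pyrazole's limiting rate about 30-fold lower than trifluoroethanol's, mimicking defective closure whatever the mixer and even at saturation. We will therefore vary NAD+ against both 2–20 mM pyrazole (293 nm) and 4–30 mM trifluoroethanol (fluorescence) for each enzyme. Profiles will be fitted globally in both step orders, excluding models that require very different pre-trapping constants across traps. We expect trifluoroethanol to remove most of the apparent defect, and will report the model-dependent closure constant from its global fit.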